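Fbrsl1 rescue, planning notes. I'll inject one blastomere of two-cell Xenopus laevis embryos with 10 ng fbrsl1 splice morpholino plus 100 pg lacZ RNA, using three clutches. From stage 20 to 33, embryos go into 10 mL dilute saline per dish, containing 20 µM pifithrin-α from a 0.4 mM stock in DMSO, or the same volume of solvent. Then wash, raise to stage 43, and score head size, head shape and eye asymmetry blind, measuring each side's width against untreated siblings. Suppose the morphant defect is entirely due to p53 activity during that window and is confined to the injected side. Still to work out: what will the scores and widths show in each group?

In principle, blocking p53 during this window should bring the injected side towards normal, while solvent-treated morphants keep a one-sided defect. That requires the bath itself to leave head development alone.

Checking the dilution, 20 µM from 0.4 mM is 1 in 20, or 500 µL of stock per 10 mL. Both groups would sit in 5% DMSO, about 0.7 M, for roughly a day while cranial neural crest migrates and the eyes develop. Prolonged exposure to even 1–2% can harm Xenopus embryos, so 5% is well beyond a safe vehicle level. Matching the solvent makes the injury equal, but it doesn't leave normal heads to score. The uninjected side is bathed too, and shrinking it could reduce asymmetry in a way that resembles rescue.

I should make a 20 mM stock and add 10 µL per dish, giving 0.1% DMSO, and include uninjected embryos with drug and with solvent. Then I'd expect a narrow injected side with solvent, and improved widths and scores with pifithrin-α to the extent that it inhibits p53.

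As currently planned, both groups will probably show deaths and generally malformed survivors, with poor head scores and both sides narrower than in untreated siblings. The injected side may remain worse in the solvent group, but pifithrin-α will not restore normal heads, and the scores won't give a reliable measure of rescue even though the defect is p53-dependent.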